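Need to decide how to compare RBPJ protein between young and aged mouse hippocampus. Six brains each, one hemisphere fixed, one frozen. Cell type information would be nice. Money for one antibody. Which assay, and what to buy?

Use a western blot on the frozen hippocampi as your main comparison, and buy Cell Signaling's rabbit monoclonal RBPSUH antibody, clone D10A4. It detects total RBPJ and works for both blots and paraffin staining, so one vial can also give you cell type information. Blotting is easier to quantify here because lipofuscin in aged brain confounds fluorescence measurements. Skip rat clone T6709, whose staining can reflect Notch activation rather than protein amount. That may not hold in brain, so check it against D10A4 on adjacent sections if you ever borrow some.

Dissect each hippocampus while barely thawed, homogenize in about 200 µl RIPA with protease inhibitors, and sonicate, since RBPJ is chromatin-bound and can be lost in the pellet. Run 20 µg per lane on a 15-well 10% gel, with all twelve samples alternating by age. Probe at 1:1,000 overnight at 4°C and expect a band near 60 kDa. Check linearity with a dilution series first, and normalize to total protein, as housekeeping proteins can shift with age. Six per group may miss a subtle change.

Then stain matched sections from the fixed hemispheres, using citrate retrieval and titrating from about 1:200. DAB avoids the autofluorescence, and anatomy alone identifies pyramidal and granule neurons. If you can borrow NeuN or GFAP antibodies raised in another species, use fluorescence with a lipofuscin quencher instead. Make staining the main assay only if you expect a change in a small population, such as subgranular stem cells, which a lysate would hide.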